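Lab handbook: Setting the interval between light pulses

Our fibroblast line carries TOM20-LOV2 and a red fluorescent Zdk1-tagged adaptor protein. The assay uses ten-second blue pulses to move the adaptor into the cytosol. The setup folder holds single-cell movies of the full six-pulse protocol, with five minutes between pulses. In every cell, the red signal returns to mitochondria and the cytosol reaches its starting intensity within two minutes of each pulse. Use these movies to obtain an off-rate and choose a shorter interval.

Cytosolic signal falls only as cargo rebinds accessible anchors, so the interval must come from measured recapture. Plain TOM20-LOV2 can aggregate and leave cargo such as GEF-H1 in the cytosol, a concern whenever recovery is merely assumed from LOV2 kinetics. Here every cell already recaptures fully with our cargo and exposure. Keep the anchor and analyze the movies normally.

1. Take the minimum epifluorescence intensity in a region away from the nucleus and dense mitochondria, because this limits the contribution of bound cargo.
2. Subtract background and correct for bleaching, so that fading does not inflate the rate.
3. Fit each dark period to F(t) = P + A exp(−kt), with all three parameters free, because a misplaced plateau biases k. The half-time is ln(2)/k.
4. Summarize rates across all cells. Since all recover, pooling hides no group of failures.
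5. Allow at least five half-times of the slower cells between pulses, which leaves about 3% or less of the rise.
6. Record new setup movies if the cargo or exposure changes, since the present ones establish recovery only for this protocol.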